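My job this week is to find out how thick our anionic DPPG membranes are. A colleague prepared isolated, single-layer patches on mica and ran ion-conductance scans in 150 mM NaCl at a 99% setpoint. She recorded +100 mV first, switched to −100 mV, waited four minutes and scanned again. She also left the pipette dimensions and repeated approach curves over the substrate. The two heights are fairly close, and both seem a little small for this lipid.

It is tempting to split the difference, but both readings could be low. Standoff is greatest around zero charge and shrinks as a surface becomes more positive or more negative. If DPPG is more strongly negative than mica, the pipette can sit closer to it at both biases, and the mean keeps that deficit.

What the pair does give me is charge contrast. After levelling and aligning, I'll take Δh = h(−100) − h(+100) in nm and multiply by 5.8, which applies at these settings, to get lipid minus mica in mC/m².

A DPPG-on-DPPG step would cancel the standoffs, but I have none. I'll therefore compute standoff d(σ, V) from Poisson–Nernst–Planck approach curves across ±50 mC/m², using her pipette geometry because standoff scales with radius. Matching the measured bias difference over mica fixes its charge, and adding the contrast gives the lipid's. Thickness is then h(V) − d(σ_lipid, V) + d(σ_mica, V).

I'll list this estimate with both raw heights. The corrected values will agree almost by construction, so my real check will be atomic force microscopy at about 100 pN.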